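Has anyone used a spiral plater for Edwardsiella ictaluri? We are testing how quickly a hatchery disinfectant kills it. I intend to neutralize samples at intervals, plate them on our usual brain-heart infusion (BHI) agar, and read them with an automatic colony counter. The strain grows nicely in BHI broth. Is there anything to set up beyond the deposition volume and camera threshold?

Yes, change the agar. Despite thriving in the broth, this organism can grow patchily on solid BHI, and catalase brings back individual colonies. The suspected culprit is peroxide, which cells remove when packed together but may not survive alone. A spiral count often relies on the sparse outer turns, so you could credit your disinfectant with deaths that happened on the plate. No camera setting fixes that.

Cool your autoclaved agar to 45–50 °C and stir in freshly made, sterile-filtered bovine liver catalase to give 100 U/mL. That is 25 mg per litre for a 4,000 U/mg lot. Keep the plates in a dark fridge and use them for every sample, including untreated controls. Should you add selection later, retain the enzyme and benchmark against nonselective catalase plates, as ordinary BHI is an unreliable standard.

Incubate at 30 °C until counts settle, looking again at 48 hours. Divide separate colonies by the millilitres deposited in the counted sectors, then multiply by any dilution factor.

The advice comes from one strain in spot assays, so run your own on both agars first. Equal, well-separated counts would justify skipping the enzyme, provided that also holds for treated cells.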